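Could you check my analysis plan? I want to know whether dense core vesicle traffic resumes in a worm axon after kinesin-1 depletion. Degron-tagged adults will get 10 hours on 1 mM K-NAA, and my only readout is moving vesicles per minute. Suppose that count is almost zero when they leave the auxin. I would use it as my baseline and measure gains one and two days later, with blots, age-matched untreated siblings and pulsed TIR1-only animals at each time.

Counts like these come from tracing the vesicles that move during a recording, so they fall as transport stops and cannot go below zero. A baseline taken at auxin removal misleads when a function still has room to deteriorate. After kinesin-1 depletion, for example, swimming can look intact at removal and fail during washout. Your count is already almost zero, so no substantially deeper trough can follow, and removal is a fair baseline.

Keep the axon region and recording length the same across sessions. Subtract the mean count at removal from each later mean, and show the controls for the same day so that readers can see how much of the gap has closed. If the count returns to control levels, the defect is reversible even if the blot shows only partial protein recovery. If both traffic and protein remain low, describe the worms as still depleted, without calling the defect irreversible. Go ahead with your planned baseline, and state your conclusion in terms of vesicle traffic.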